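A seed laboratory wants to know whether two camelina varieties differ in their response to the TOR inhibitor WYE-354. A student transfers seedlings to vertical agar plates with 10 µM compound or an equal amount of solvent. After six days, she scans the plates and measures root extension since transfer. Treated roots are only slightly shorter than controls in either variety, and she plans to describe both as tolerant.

**1. Why might that description be wrong?**

A small final difference can come from weak, steady inhibition or from strong, brief inhibition. WYE-354 is poorly soluble, and its effect on Arabidopsis roots can end within two days. As a matter of arithmetic, halving growth for two of six equal days cuts the total by only a sixth.

**2. How should she measure and compare the varieties?**

She should repeat the assay, marking tips at transfer and every 24 hours. For each variety, she calculates R = that day's mean growth on compound / that day's mean growth on solvent. If R starts low and approaches 1, she compares the varieties over a common early interval when inhibition is present, estimating uncertainty from replicate plates.

**3. Would recovery prove that camelina tolerates TOR inhibition?**

No, it could reflect a problem with this compound, although precipitation is unproven and the sparse Arabidopsis evidence may not carry over. She should run the stable inhibitor AZD-8055 alongside it. Recovery on WYE-354 alone would point to the compound.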